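Short, splayed steps in a mouse with spinal compression invite a diagnosis of weakness. However, such mice can outperform better walkers when swimming, probably because their gait reflects pain. Swimming unloads the paws and gives a fairer comparison.

Rankings of protein interaction software have a related flaw. Proteins pairing with themselves are unusually safe bets, so programs that favour them look good at discovering partners until those pairs are scored separately. In both, an unintended contribution has to be separated out.

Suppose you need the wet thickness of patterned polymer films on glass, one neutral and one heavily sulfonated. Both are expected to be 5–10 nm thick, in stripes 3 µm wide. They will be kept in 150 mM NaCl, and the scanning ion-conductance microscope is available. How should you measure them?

The samples differ in something besides thickness that the probe can sense, and any such trait may be read as thickness. Charge is the counterpart of pain or self-pairing: it changes the pipette's working distance. Suspect that the neutral film will read too thick relative to the sulfonated one. The evidence comes from lipids on mica, so check it for polymers.

Working distance is longest near zero charge and shorter for either sign, so averaging opposite biases cannot be trusted to remove the error.

1. Scan one area at +100 and −100 mV with a 99% setpoint, waiting 2–5 minutes after switching.
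2. Level, align and subtract. Stripes that remain suggest charge contrast, which this difference follows almost linearly on bilayers.
3. Where a film overlaps itself, measure that step, provided it disappears on subtraction.
4. Otherwise use atomic force microscopy in the same solution at about 100 pN. Check any modelled distance correction against it before routine use.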